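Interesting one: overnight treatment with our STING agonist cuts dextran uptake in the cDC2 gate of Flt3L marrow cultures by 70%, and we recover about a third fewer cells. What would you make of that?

Most likely you've changed which cells are in the gate. In Flt3L cultures, about half the MHCII-high cDC2 gate can be CD115+ CX3CR1+ precursors, which capture far more antigen than cDC2s. Overnight TLR stimulation depletes them and increases mature cDC2s. STING may do the same, but that needs checking.

STING activation and the resulting type I interferon also mature existing cDC2s, which shuts down macropinocytosis and reduces receptor-mediated dextran uptake. The lower recovery could well be STING-induced death, although activated cells can also stick to the plate. Losing a third could explain much of the drop if they were mostly precursors.

I'd repeat with CD115, CX3CR1, CD83, CD86, MHCII, annexin V, a viability dye and counting beads, harvesting with cold EDTA and staining cold because CD115 is labile. Compare counts and uptake in precursors and in double-negative cDC2s, split by CD83. Fewer precursors with unchanged uptake per subset means composition explains it. More annexin-negative, CD83+ CD86-high cells with low uptake supports maturation, whereas low uptake mainly in annexin-positive cells points to toxicity. Subtract a 4°C dextran control for each condition, include LPS as a maturation benchmark, and check that activation hasn't moved cells out of your cDC2 gate.

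A dose titration read at 4 and 18 hours may separate maturation from death. Adding IFNAR blockade at about 10 µg/ml beforehand will show how much depends on interferon.

If you plan to load these cells with antigen, give it a few hours before the agonist, while they're still taking it up well.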